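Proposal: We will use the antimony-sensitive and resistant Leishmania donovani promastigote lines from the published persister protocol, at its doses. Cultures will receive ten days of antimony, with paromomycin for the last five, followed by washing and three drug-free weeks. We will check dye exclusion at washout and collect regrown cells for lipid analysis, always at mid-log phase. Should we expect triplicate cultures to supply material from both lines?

Review: Growth phase could confound the lipid profiles, but harvesting at mid-log takes care of that.

The proposal does count on intact-looking cells resuming growth. Such expectations prove too hopeful when a treatment spares the visible sign while disabling something needed afterwards. With bortezomib as the second drug, sensitive cells can exclude dye yet mostly fail to regrow, for reasons unknown, and staining can put the lines in the wrong order for recovery.

That failure depends on the drug, and yours is paromomycin. With these lines on this sequential schedule, cultures of both regrow. The evidence is modest, but it covers the conditions you propose.

I therefore expect material from both lines, and see no reason to add a recovery pilot or dozens of spare flasks. Start the triplicates, wash as planned, inspect weekly, and harvest each culture when it reaches mid-log phase.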